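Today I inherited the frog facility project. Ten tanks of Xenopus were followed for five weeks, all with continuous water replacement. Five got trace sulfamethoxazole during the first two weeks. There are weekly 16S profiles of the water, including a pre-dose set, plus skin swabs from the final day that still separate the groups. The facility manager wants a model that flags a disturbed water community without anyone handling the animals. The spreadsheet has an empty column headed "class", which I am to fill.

My first impulse is to write "disturbed" for every dosed tank from week one onward. But my evidence for persistence comes from skin, and the model will only see water, which keeps being replaced. In fish tanks, the water signal can vanish after a week of washout despite altered skin, and a low dose may take two weeks to register. I could be mislabelling both ends of the series and teaching the model to memorise tanks.

So each week has to earn its label. I'll reserve one tank per group, subsample the rest to equal depth and compute Bray–Curtis distances. Then I'll run a tank-level PERMANOVA for each week against that week's controls, since untreated water drifts too. Do treated-to-control distances exceed those among controls and those before dosing? If clearly so, I write "disturbed". If they look alike, I write "no detectable disturbance". Doubtful weeks stay out of training, and exposure gets its own column.

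The fish timings are thinly supported and frogs may differ. I'll also check that my reserved dosed tank's score climbs and subsides.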